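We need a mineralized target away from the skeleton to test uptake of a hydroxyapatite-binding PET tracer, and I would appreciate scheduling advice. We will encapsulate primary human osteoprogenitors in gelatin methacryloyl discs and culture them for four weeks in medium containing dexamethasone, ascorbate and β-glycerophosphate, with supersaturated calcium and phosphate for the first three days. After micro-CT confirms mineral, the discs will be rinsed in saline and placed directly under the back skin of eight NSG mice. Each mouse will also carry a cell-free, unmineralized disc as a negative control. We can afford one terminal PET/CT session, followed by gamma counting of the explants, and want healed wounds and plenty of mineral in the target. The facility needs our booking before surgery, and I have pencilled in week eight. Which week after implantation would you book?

Eight weeks would make sense if the cells had to build a mineralized tissue after implantation. Your discs will already contain mineral, confirmed by micro-CT, on the day of surgery. The tracer needs accessible hydroxyapatite, with no requirement for mature bone or marrow, so the wait only has to provide healing and a route for delivery.

Skin wounds in mice usually close within about two weeks, and NSG mice should manage this despite their immune defects. Rejection of the human cells is a small concern in that strain. Delivery argues against scanning in the first few days, since the discs start without vessels and may be surrounded by fluid. By two to three weeks there should be vascularized tissue against their surfaces. Uptake may be mostly at the rim, but dense gelatin methacryloyl can resist ingrowth for much longer, so further waiting would not guarantee access to the centre.

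Would the extra weeks at least add mineral? They might, but the deposits will have formed with a supersaturated starting treatment and a continuous supply of β-glycerophosphate. Some may be poorly crystalline precipitate, and their presence does not prove that the cells can sustain mineralization unaided. Implantation removes those supplements at once, at a site with little stimulus to form bone. Body fluids can support apatite growth, so rapid dissolution is not inevitable, but cells may die, the gel may degrade, and host cells may clear exposed deposits. Meanwhile, a fibrous capsule can mature, and the control disc has longer to acquire calcification of its own.

Those changes would all reduce the contrast you are trying to measure. With one terminal session, weak uptake at week eight could make a good tracer look poor, and you would have no earlier scan to fall back on.

I would book week three. Keep each animal's preimplantation micro-CT for comparison with its explant, so you can relate counts to the mineral remaining. I am fairly confident that eight weeks is unnecessary, though much less certain that three beats four.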